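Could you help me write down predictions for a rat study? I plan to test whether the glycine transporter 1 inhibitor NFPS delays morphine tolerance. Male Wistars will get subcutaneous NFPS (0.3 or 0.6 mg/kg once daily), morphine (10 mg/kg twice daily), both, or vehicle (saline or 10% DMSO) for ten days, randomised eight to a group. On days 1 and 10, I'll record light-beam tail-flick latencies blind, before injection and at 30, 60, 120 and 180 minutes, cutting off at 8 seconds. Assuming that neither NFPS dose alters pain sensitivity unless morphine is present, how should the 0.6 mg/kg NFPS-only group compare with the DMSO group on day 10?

The comparison here is between two groups that never receive morphine, so any effect of NFPS on tolerance has nothing to act on. If NFPS alone leaves pain sensitivity unchanged, their latencies should match unless something else changes how quickly the tail moves.

Motor impairment is the possibility I take most seriously. GlyT1 inhibition raises glycine around inhibitory synapses in the cord and brainstem, and high doses of NFPS can disturb movement and breathing. Its inhibition is also long-lasting, so I can't assume that ten daily doses act like one. Still, 0.6 mg/kg is a low dose, with overt motor effects generally expected at several milligrams per kilogram or more. The tail flick is also a simple spinal reflex that survives mild sedation or clumsiness. To delay it by an appreciable fraction of a second, I'd expect NFPS to need to cause noticeable weakness, which seems unlikely here. Any added sedation with morphine cannot affect this particular comparison, although a rotarod check would help when interpreting the combination groups.

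I also wonder about handling and repeated heating, since habituation and tail temperature can shift latencies over ten days. But both groups get the same testing and, assuming NFPS is dissolved in the 10% DMSO, the same solvent. Those shifts should be shared, and the 8-second cutoff limits tissue damage.

I would predict no meaningful difference between the 0.6 mg/kg NFPS-only group and the DMSO group on day 10, either before injection or at 30, 60, 120 and 180 minutes. Both should give essentially flat time courses near baseline, well below the cutoff, with the percentage of maximum possible effect close to zero.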